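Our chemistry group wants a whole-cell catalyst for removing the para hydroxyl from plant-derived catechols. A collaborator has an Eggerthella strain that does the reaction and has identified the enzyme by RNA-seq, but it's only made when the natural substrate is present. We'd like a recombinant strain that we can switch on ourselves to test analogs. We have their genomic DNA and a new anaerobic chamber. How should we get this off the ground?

I would express the enzyme's whole gene cluster in Gordonibacter urolithinfaciens from a cumate-inducible shuttle plasmid. Your enzyme is almost certainly a molybdenum-dependent catechol dehydroxylase. These generally come out inactive in E. coli, whereas this transformable Eggerthella relative can mature them, provided you bring their own accessory genes.

1. Request the host, vectors and electroporation protocol from Emily Balskus's lab at Harvard, which developed the system.
2. Establish growth at 37 °C in prereduced BHI, and check that the host leaves your substrates alone, since it has its own dehydroxylases.
3. Amplify the structural genes with every neighbor induced in the RNA-seq, keeping signal peptides intact. Even hypothetical and helicase-domain genes can be essential. If several dehydroxylases lie in tandem, include the shared accessory genes at one end of the array, which may be constitutively expressed. Make sure the accessory genes remain transcribed under cumate control, and make a natively regulated version as a benchmark. Build and sequence both plasmids in E. coli.
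4. Electroporate, allow several days for colonies, and confirm them by PCR.
5. Induce early in growth, testing roughly 10 to 250 µM cumate, with 0.5 mM natural substrate and 10 mM formate as electron donor. Follow conversion by LC-MS for 72 hours alongside empty-vector, sterile-medium and donor controls, then move to analogs.

While you clone, grow the Eggerthella with its natural substrate, wash the cells anaerobically, and give the concentrated suspension your analogs. This separates induction from turnover, and is also your fallback if expression fails.

Make catechol stocks fresh in anoxic solvent, and bring plastics into the chamber two days early because they release oxygen.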